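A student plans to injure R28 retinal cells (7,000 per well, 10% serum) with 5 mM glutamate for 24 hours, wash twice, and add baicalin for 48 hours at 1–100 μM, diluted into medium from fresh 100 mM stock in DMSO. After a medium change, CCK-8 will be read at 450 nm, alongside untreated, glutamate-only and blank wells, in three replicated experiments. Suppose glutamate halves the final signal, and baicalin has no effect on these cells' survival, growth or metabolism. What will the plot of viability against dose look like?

The obvious expectation is a flat line. Glutamate leaves the wells with half the untreated signal, and a compound that does nothing to survival, growth or metabolism should leave them there at every dose.

The solvent could undo this, because the amount of DMSO rises with the dose of baicalin and the glutamate-only wells contain none. If it harmed or stimulated the cells, the line would bend and baicalin would get the blame or the credit. That depends on how much actually reaches the wells. The top dose, 100 μM from a 100 mM stock, is a 1,000-fold dilution and gives 0.1% DMSO. At 10 μM there is 0.01%, and at 1 μM only 0.001%. Cell lines in 10% serum generally tolerate 0.1% for two days with little change, and appreciable toxicity usually begins at roughly 0.5–1% or above. Any effect at the top dose should be small beside the ordinary scatter between wells. The DMSO also arrives after the glutamate has been washed out, so it cannot alter the initial insult, and the final medium change removes it, along with free baicalin, before CCK-8 is added.

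The flat line therefore holds. With blanks subtracted and untreated cells set to 100%, viability will sit at about 50% from 1 to 100 μM, level with the glutamate-only wells, with only random variation and no trend with dose.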